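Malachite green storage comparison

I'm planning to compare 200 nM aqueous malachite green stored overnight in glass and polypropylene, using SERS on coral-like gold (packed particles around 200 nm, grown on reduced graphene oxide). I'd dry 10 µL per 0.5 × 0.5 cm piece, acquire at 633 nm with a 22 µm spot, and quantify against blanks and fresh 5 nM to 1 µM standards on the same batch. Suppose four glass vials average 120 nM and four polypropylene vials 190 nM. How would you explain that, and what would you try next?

Malachite green is a cation, and glass carries negatively charged silanol sites that polypropylene lacks. For an illustrative 1 mL sample wetting roughly 5 cm², an 80 nM loss is 80 pmol, or about one molecule per 10 nm². That is well below a monolayer, so the walls could easily hold the missing dye.

The stored samples also differ from the standards in age. Malachite green slowly forms a colourless carbinol around neutral pH and above, losing its resonance enhancement at 633 nm. The polypropylene result limits ageing common to both containers to roughly 5%, but this would not cancel if the glass released alkali into unbuffered water. Explaining the whole loss that way would require the pH to approach 7 or higher. This is possible with soda-lime glass, but less likely with rinsed borosilicate and slightly acidic, air-equilibrated water. Either route is a real, container-dependent loss of the coloured dye.

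Uneven drying and variable enhancement could also distort concentrations. However, a 22 µm spot averages over roughly ten thousand particles, and samples and standards share the same volume, substrate batch and drying procedure. With comparable sampling positions, these effects should mainly add scatter, and are unlikely to lower only the glass samples by 37%. Both readings also lie within the calibration range, so a fitted curve can accommodate moderate saturation.

The likeliest explanation is adsorption to glass, with about 40% lost against little or none in polypropylene. The next step is to measure the stored solutions' pH, drain the vials, and extract the walls with mildly acidified methanol or acetonitrile, quantifying against solvent-matched standards. Recovering roughly 70 pmol more from glass per millilitre stored would confirm adsorption, whereas signal restored by adjusting the decanted water to about pH 4 would reveal a carbinol contribution. Meanwhile, dilute samples and standards should be kept in polypropylene.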